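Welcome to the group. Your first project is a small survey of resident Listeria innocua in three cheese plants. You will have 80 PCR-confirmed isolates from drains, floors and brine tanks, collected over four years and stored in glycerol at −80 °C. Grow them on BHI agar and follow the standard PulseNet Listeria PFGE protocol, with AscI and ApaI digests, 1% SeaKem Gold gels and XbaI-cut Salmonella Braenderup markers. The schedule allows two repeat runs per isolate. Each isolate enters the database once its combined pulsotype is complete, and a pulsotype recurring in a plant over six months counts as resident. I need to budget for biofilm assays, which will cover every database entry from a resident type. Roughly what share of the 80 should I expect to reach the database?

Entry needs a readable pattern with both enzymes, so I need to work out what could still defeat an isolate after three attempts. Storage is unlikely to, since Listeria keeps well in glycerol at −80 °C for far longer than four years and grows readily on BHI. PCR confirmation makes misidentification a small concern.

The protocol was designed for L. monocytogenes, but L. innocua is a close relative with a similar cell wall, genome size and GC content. That supports similar lysis and similar numbers of restriction sites, though it does not establish that the sites can be cut in every strain. What would the repeats rescue? If each digest failed at random one time in five, three failures would occur 0.8% of the time, and two enzymes would cost me about one isolate in 80. But that assumes each attempt is independent, which is untested. A failure inherited by a clone would recur in every run and in every isolate of that clone.

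I could not predict such a failure from these details. There is experimental evidence, though limited, that whole clones can be untypeable with ApaI while cutting well with AscI, and that these can be the commonest residents in a dairy. A large share of the 80, possibly most, could therefore miss the database despite both repeats.

Before fixing the budget, I would run both digests on about 20 isolates spread across plants and years, alongside a control known to cut with ApaI, since the XbaI marker does not test that enzyme. That will give a rough local rate. Isolates that reproducibly fail only with ApaI should then be entered on their AscI patterns, with the failure recorded. Until resident types are counted, reserve enough for 80 biofilm assays.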